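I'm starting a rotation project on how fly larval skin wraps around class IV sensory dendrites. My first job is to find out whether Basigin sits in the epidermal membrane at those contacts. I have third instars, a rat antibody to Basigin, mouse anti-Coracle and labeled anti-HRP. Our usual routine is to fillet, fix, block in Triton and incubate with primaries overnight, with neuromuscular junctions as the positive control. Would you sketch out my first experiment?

Your routine needs one major change, which is to let the Basigin antibody bind while the fillet is still alive. After fixation, it can label sensory neurons and neuromuscular junctions beautifully while showing nothing specific in the epidermis. Your positive control would pass, and you would reach the wrong answer. Nobody knows exactly why, and stripping off the muscles is not a demonstrated cure.

As soon as you finish dissecting, add the rat antibody at 1:100 in detergent-free saline and leave it for 15 minutes at room temperature. Follow with three changes of PBS, 3 minutes apiece. Then fix without delay in 4% paraformaldehyde, shaking gently at room temperature for 18 minutes.

From there, use Tween-20 for washing, permeabilizing and blocking, with 0.3% as a sensible first guess. This antibody is reported to require it in place of Triton X-100, but Tween alone will not rescue a fillet that was fixed first. Add anti-HRP for the dendrites and anti-Coracle for septate junctions and wrapped segments. Finish with secondaries, washes and mounting, all without Triton.

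Carry along some fillets fixed first and some with no primary, and photograph them all under identical conditions. Titrate for the epidermal signal. You are looking for cell outlines and stretches along dendrites that coincide with Coracle.

Before believing the pattern, compare it with Basigin GFP traps, since live antibody binding can cause clustering. Tags have their own localization artifacts, so agreement is what counts. To ask which cell supplies the signal at a contact, express tagged Basigin only in the epidermis, and see whether epidermal knockdown removes the antibody staining.

You will be seeing only the accessible surface pool. The approach rests on qualitative experience with this antibody, so recheck both order and detergent if you switch reagents.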